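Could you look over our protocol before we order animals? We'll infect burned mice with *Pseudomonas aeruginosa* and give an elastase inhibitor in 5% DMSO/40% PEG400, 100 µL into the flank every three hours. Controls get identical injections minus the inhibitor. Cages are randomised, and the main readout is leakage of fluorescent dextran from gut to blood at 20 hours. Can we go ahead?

I'd change one thing first. Your sole comparison group receives a lot of something that you are assuming does nothing. If a control nudges the outcome the same way as the treatment, that much of the effect drops out of view.

Cell migration researchers face this when they spread attractant evenly through and around a collagen gel. Cells can still drift outward, possibly because the gel binds attractant, and subtracting that drift makes real guidance look smaller.

Your equivalent is the solvent. On such frequent dosing it may remove about half the gut leakage, though that estimate rests on little evidence. A working inhibitor could then seem useless.

PEG400 at 40% stops *P. aeruginosa* growing, and your mixture can reduce organ counts and inflammation without being injected near the infection. Identical control injections won't give you back the lost window. Pick an inactive vehicle before worrying about convenience. Start with 10–20% w/v sulfobutylether-β-cyclodextrin in water, confirm that the drug dissolves, and check growth curves. Then pilot it against equal-volume saline in infected mice. If leakage hardly differs, run the study with both controls.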